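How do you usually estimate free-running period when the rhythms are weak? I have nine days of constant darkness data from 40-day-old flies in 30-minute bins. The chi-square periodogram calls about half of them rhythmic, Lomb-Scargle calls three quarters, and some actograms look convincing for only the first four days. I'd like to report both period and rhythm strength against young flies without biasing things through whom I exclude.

I'd measure rhythm strength in every fly that survives the recording, and period only in those with a credible rhythm. That keeps weak flies in the comparison without giving them meaningless periods.

- Use the same window for both ages, such as days 2 to 9 of darkness, since power depends on record length. Exclude only deaths and recording faults.
- Use Lomb-Scargle for period, searching about 18 to 30 hours. Chi-square on 30-minute bins usually gives coarse half-hour steps, and the two tests have different thresholds, so disagreement over marginal flies is expected.
- Fix one rhythmicity criterion, such as p < 0.01 corrected for the periods searched, and check actograms blind to age. Detrend first if activity declines.
- For strength, use the autocorrelation rhythmicity index or chi-square power minus the significance line, keeping negative values. Report mean activity too, because low counts weaken both.

The flies that fade after four days may be showing a real ageing effect. Compare strength in days 2 to 5 with days 6 to 9 at both ages. If few old flies have a measurable period overall, fit a damped cosine to all flies, accepting wider uncertainty.

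Report percent rhythmic, strength for all survivors and period for rhythmic flies, each with its n. Then repeat the period comparison using only flies that pass both tests, to show whether your cutoff matters.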